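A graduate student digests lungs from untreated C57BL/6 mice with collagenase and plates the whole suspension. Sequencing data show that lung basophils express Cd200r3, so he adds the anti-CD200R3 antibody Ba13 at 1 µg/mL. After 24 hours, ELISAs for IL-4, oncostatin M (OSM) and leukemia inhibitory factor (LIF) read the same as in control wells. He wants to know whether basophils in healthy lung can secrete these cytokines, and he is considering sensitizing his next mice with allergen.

**Question 1. Do the readings show that the cells need sensitization?**

They do not. Ba13 activates some basophil preparations, but at this dose it can fail in lung digests whose basophils are fully responsive. A transcript does not guarantee that an antibody will trigger the receptor. Epitope loss during digestion, weak crosslinking and tissue-specific signaling are all unproven explanations. His most important change is to use the anti-FcεRIα antibody MAR-1, which can induce all three cytokines in naive lung without enrichment, IL-3 priming or IgE loading.

**Question 2. How should he repeat the experiment?**

1. Perfuse and mince the lungs. Digest them for 45 minutes at 37°C in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I, passing the tissue through an 18-gauge needle at 30 minutes.
2. Filter at 70 µm and lyse the red cells.
3. Seed a 96-well plate with one million cells per well in 200 µL of DMEM with serum.
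4. Add MAR-1 at 1 µg/mL, keeping separate unstimulated and isotype wells.
5. Collect supernatants for ELISA at 3 hours.

Early collection lowers background and catches LIF, which is no longer elevated at 24 hours. IL-4 and OSM persist, and separate 24-hour wells can follow them.

**Question 3. What must he verify before drawing conclusions?**

IL-4 above isotype establishes activation. The evidence against Ba13 is limited and laboratories disagree, so he should run it beside MAR-1 once. If only MAR-1 works, he should suspect the original stimulus before cell numbers or ELISA sensitivity.

He should also use flow cytometry to look for other FcεRIα-positive cells, especially c-Kit-positive mast cells. Neutrophils express OSM transcripts and MAR-1 binds some Fcγ receptors, so firmly assigning the cytokines to basophils requires depletion or purification.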